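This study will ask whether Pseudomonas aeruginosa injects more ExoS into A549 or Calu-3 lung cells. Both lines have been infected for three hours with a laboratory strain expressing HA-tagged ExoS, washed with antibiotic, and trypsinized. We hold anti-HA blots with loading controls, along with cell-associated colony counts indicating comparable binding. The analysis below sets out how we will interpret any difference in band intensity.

Because trypsin also spares ExoS from internalized bacteria, and uptake can differ severalfold despite equal binding, we will not normalize to pooled colony counts. On matched slides, we will stain external bacteria, fix, permeabilize, and stain all bacteria in another color. Bacteria bearing only that color will count as internal. We will calculate A549-to-Calu-3 ratios for ExoS, internal bacteria per cell, and external bacteria per cell. If ExoS follows the internal ratio, we will report greater cell-associated effector accompanying greater internalization. Similar or negligible uptake will leave injection a reasonable explanation.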